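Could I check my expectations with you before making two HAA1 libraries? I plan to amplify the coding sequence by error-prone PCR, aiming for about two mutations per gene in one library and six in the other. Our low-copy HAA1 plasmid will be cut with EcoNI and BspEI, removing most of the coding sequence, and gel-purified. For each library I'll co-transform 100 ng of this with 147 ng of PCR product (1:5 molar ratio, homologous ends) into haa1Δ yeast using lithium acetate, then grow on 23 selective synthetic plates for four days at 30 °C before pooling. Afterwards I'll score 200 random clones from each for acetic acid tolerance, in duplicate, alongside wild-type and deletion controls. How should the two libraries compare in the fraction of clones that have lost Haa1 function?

I'll start with how often a mutation should inactivate Haa1. The gene is about 2.1 kb, with a compact DNA-binding domain and a long, probably more tolerant remainder. Counting stops, frameshifts and damaging substitutions, I'd guess roughly 10–20% per mutation. With Poisson loading, that inactivates about 20–35% of clones at two mutations and 45–70% at six, so neither library saturates.

Could vector background swamp that? Uncut plasmid would score as wild type and reclosed vector as null, but either would need to be a large share of colonies. With gel purification and fivefold excess insert, homologous repair should dominate, leaving perhaps a few percent background in both libraries.

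I also wonder whether cells could acquire several variants, letting a functional copy mask a dead one. Roughly ten billion vector molecules meet perhaps a hundred million cells, so some will, but low-copy plasmids tend to segregate during outgrowth. That might trim both fractions without erasing the gap.

I therefore expect the six-mutation library to contain clearly more nonfunctional clones, roughly 55–60% against 25%, or a little over twice as many. The exact values depend on the mutation rates achieved, but 200 clones each should readily resolve the difference.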